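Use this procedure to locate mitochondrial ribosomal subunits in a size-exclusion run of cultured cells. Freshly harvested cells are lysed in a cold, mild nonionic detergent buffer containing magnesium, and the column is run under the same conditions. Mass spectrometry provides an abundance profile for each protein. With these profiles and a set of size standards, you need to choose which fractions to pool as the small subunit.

1. Predict elution from the assembled size. Mitoribosomal proteins are expected as monomers when formaldehyde-fixed cells are dissolved in SDS, probably because too few covalent links form in this matrix complex. The mild buffer used here preserves noncovalent contacts, so no crosslinking check is needed.

2. Run the standards in the sample buffer and mark the region around one megadalton. Allow some margin, because shape and RNA content affect how a ribosomal particle migrates.

3. Overlay the small-subunit protein profiles and find their shared peak in that region. Agreement among many members is more reliable than the position of any one protein.

4. Calculate their median pairwise Pearson correlation. A high value at the expected size supports an intact particle.

5. Overlay the large-subunit profiles too. An earlier peak containing both sets may be the whole mitoribosome, which you do not want in this pool.

6. Combine the central fractions of the small-subunit peak and keep them cold. Leave out the void, where aggregates and unresolved material collect.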